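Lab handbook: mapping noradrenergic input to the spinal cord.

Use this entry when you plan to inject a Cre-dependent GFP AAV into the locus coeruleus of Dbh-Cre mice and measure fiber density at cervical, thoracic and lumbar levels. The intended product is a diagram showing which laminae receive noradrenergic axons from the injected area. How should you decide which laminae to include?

1. Examine the injection site, but don't let it decide the map. Cre-dependent vectors can express without Cre, and a few unintended neurons could supply an entire sparse field. In serotonin tracing from the mouse raphe, some GFP axons lack the expected marker despite largely specific somata, probably partly through leak. Here that is a risk to check.

2. Co-stain every candidate field for GFP and dopamine beta-hydroxylase (DBH). This is the essential step, because it tests the very axons you will call noradrenergic. Start with chicken anti-GFP at 1:1,000 for 48 hours at 4°C, and titrate the DBH antibody on spinal tissue.

3. Acquire confocal stacks with a 63×/1.4 objective at one Airy unit. Require DBH to track each GFP fiber across consecutive planes, since separate fibers can appear merged in a flattened image.

4. Look for stained noradrenergic axons nearby at the same depth. Poor antibody penetration can make a correctly labeled axon look negative.

5. Enter GFP-only fibers in a separate column headed "unconfirmed". Adding them to the total may overstate the projection, while absent staining alone doesn't prove another identity.

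6. Inject several Cre-negative littermates in parallel, using the same lot, dose, site, survival time and staining. This tests your own preparation for leak. Co-inject fluorescent beads so that a missed injection can't pass for a clean result.

7. Search those controls at the injection site, along the descending tract and in the cord. Long GFP axons show that leak can contaminate wherever they end. Consistently local or absent labeling after confirmed injections makes spinal contamination by leak unlikely, and points to weak staining or off-target Cre for DBH-negative fibers in the experimental mice.

8. Draw the diagram from the co-stained stacks, so that it supports the transmitter named in its legend. Shade only laminae in which the GFP axons themselves are confirmed.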